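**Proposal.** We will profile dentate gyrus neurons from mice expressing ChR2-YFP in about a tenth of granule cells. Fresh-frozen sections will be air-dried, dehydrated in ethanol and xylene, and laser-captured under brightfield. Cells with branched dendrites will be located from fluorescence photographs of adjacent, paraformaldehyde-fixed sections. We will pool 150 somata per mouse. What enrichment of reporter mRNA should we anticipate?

**Review.** You are locating targets indirectly, as though nothing could remain visible in the processed specimen. That assumption commonly undersells a sample, because the feature being detected can be far hardier than the whole. Spiders stored for years in concentrated ethanol can still provide sequenceable RNA fragments, probably protected by dehydration.

Your hardy feature is the YFP, probably retained because it is fused to a multipass membrane protein. The photographs are a poor substitute, since a soma in one section is often absent from the next. I would expect many unlabeled captures and weak enrichment, obscuring real expression differences.

Capture by fluorescence directly. ChR2-YFP continues to delineate somata and dendrites in 10–12 µm sections after five minutes in air, half a minute each in 75%, 95% and 100% ethanol, and a minute in xylene. A soluble reporter would be lost, although tdTomato or EGFP can serve for somata when tissue is embedded fresh and sections remain frozen until rapid dehydration. Confirm visibility on one unfixed slide, select at 40×, and collect before bleaching. About tenfold enrichment is then achievable, which you should check against separately captured unlabeled neighbors.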